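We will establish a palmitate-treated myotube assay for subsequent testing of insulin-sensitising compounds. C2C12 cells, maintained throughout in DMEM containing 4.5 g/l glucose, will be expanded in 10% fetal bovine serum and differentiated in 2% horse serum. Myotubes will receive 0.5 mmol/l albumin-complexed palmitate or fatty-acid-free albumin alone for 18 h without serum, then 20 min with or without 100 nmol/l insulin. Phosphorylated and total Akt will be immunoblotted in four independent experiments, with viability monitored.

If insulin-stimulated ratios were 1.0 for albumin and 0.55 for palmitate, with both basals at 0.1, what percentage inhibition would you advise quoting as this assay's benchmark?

If this benchmark proved misleading despite good viability and clean blots, the cause would probably be something shared by both arms. One candidate is the 25 mmol/l glucose, which can dampen insulin signalling. However, it is the usual medium for C2C12 cells, and any proportional dampening cancels in the comparison. Serious masking would require controls that were already poorly responsive, whereas these rise tenfold with insulin. Glucose might modify the size of the palmitate effect, but that would limit transfer to other media without invalidating a benchmark for compounds tested in the same medium.

Another candidate is the near-maximal insulin dose, which could conceal a shift in sensitivity. Here a substantial deficit remains at 100 nmol/l, leaving a useful window for rescue. The figure simply applies to that dose and time.

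The remaining choice is arithmetic. Insulin raises the phosphorylated-to-total Akt ratio by 1.0 − 0.1 = 0.90 with albumin and by 0.55 − 0.1 = 0.45 with palmitate. Inhibition of the response is therefore 1 − 0.45/0.90, or 50%. Comparing the stimulated values directly gives 45%, but that includes basal phosphorylation that insulin did not cause.

The benchmark to quote is 50% inhibition of the basal-subtracted, insulin-stimulated Akt response, specifying 0.5 mmol/l palmitate for 18 h, 100 nmol/l insulin for 20 min and 4.5 g/l glucose.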